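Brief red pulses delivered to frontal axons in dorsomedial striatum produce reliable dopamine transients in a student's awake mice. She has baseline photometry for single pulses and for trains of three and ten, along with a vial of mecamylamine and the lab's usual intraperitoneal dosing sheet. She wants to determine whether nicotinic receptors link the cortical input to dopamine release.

Deliver the antagonist directly to the recording site through an optofluid cannula. The reason follows from the circuit. Light excites cortical axons, these recruit cholinergic interneurons, and acetylcholine activates nicotinic receptors on dopamine axons. The peak falls only if blockade there is sufficient for that drive. An unchanged peak thus means either independence or inadequate block, and systemic dosing at 10 mg/kg can be inadequate here despite suppressing sensory responses.

She should therefore infuse 1.2 µg in 0.6 µL over 10 minutes and compare 100 × post-infusion peak / baseline peak against saline, expecting roughly two-fifths to remain.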